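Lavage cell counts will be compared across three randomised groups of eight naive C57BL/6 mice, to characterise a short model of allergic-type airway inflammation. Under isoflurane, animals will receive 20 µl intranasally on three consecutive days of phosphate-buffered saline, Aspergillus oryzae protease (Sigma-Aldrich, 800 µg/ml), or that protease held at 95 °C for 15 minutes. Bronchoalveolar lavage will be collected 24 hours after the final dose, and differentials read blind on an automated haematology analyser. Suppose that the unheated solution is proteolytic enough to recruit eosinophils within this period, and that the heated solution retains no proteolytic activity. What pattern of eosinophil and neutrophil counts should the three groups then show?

The saline group will set the baseline. Lavage from naive mice consists mostly of macrophages, with almost no eosinophils and few neutrophils. Any irritation from anaesthesia, instillation or lavage will be shared by all three groups.

Active protease injures the airway epithelium and releases alarmins such as IL-33. These prompt resident innate lymphoid cells to make IL-5 and IL-13, which bring in eosinophils without prior sensitisation. The same injury induces neutrophil chemokines, so some neutrophil influx should accompany them. The heated enzyme cannot start this process, and three days is too short for an adaptive response to the denatured protein.

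Heating would, however, spare any endotoxin or fungal glucan in the preparation, and these could recruit cells without proteolysis. Each dose contains only 16 µg of material. A marked neutrophil influx takes very roughly tens of nanograms of endotoxin or more, which would mean contamination approaching a part per thousand in a product from an organism that makes none. Glucan generally requires microgram amounts, a sizeable share of the whole dose. Traces of either might add some neutrophils, but they would be present in both protease groups and would not reproduce the eosinophilia. The difference between those groups can therefore be attributed to the active enzyme.

We will compare absolute cell numbers per lavage, since an influx of one cell type lowers the percentages of the others, and treat unheated versus heated protease as the main contrast.

We expect the unheated protease group to show a clear rise in eosinophils, together with a more variable rise in neutrophils. The heated group should resemble the saline group, with eosinophils at baseline and neutrophils at or only slightly above it.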